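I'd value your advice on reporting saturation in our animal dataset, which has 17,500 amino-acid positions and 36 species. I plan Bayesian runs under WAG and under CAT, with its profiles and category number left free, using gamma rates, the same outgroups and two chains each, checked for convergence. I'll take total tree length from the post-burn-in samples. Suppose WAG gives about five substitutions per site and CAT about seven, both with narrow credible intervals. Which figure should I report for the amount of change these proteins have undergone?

Let's ask why the same alignment gives two lengths. Tree length includes substitutions we cannot see because later ones overwrote them. Many protein sites tolerate only two or three amino acids and repeatedly switch among them. WAG with gamma lets sites differ in speed, but gives them all the same equilibrium frequencies, so it expects too few reversals and convergences. CAT models those restricted repertoires and recovers more hidden change. The gap therefore runs in the direction we expect under saturation.

Could CAT instead be fitting noise? It would have to invent about two substitutions per site, or 35,000 across the alignment. Its profiles are shared among sites and integrated over under a prior, so extra categories do not come free. With 17,500 positions and 36 species, recurring site preferences are well represented, and overfitting on that scale is unlikely. Cross-validation and a posterior predictive check of amino-acid diversity per site would document this, and we should expect both to favour CAT.

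We might also worry that the branch-length prior drives the total. With roughly 70 branches sharing so much data, a reasonable prior is unlikely to create a 40% difference. Still, the narrow intervals express precision within each model and do not cover model error.

We should report about seven substitutions per site, summed over the tree, with its credible interval and labelled as the CAT plus gamma estimate. Alongside it we give WAG's five, roughly 30% lower, as a likely underestimate caused by missed multiple substitutions.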